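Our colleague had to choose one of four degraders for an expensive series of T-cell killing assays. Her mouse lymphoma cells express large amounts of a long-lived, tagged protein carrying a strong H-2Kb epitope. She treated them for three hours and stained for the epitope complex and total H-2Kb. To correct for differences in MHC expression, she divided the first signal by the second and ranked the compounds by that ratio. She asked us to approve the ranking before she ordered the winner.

Surface class I can be limited by peptide supply, because the molecules need peptides to leave the endoplasmic reticulum efficiently and stay stable. Rapidly destroying an abundant protein with a strong epitope can therefore raise total H-2Kb itself. Her ratio shrinks each compound's induction by its own fold increase in H-2Kb, which may penalize the best degraders most.

She should rank the compounds again without that division. For each, subtract the fluorescence of stained antigen-free cells from the complex signal, compare treated with vehicle, and calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Total H-2Kb belongs in a separate column.

Before ordering, she should confirm antigen loss, stain H-2Db, and treat parental cells and cells with untagged antigen. A rise confined to H-2Kb in cells with degradable antigen supports added peptide supply, whereas a parental rise indicates an antigen-independent drug effect. Sampling from 30 minutes to a day will catch compounds that peak at different times. Evidence for rising totals comes from one macrophage line, so these controls must establish whether her lymphoma cells behave similarly.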